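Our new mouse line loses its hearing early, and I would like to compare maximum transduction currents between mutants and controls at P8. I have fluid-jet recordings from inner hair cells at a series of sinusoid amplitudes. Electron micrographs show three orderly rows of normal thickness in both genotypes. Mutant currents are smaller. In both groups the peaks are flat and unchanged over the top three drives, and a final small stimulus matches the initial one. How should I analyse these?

Use the plateaus you already have. A sinusoid can underestimate the maximum when extra, thickened or crowded rows move poorly and split before being fully recruited, which is when an offset step between two bursts helps. Your bundles have normal architecture and saturate without losing responsiveness, so that concern does not apply.

For each cell, average the peak-to-peak current over several cycles at a saturating drive. Compare genotypes at matched holding potential and cochlear position, accounting for cells that share an animal. You can read the lower plateau as a smaller maximum current.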